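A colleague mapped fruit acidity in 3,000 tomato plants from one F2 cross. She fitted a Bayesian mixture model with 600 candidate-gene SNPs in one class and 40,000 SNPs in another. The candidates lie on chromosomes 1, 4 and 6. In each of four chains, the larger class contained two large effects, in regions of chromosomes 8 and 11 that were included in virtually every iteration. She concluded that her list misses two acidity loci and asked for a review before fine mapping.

Her conclusion is sound. Outside effects in models such as BayesRC become ambiguous when they are small and could be standing in for annotated causal variants through linkage disequilibrium. Interpreting thousands of such effects requires simulations on the actual genotypes. Here, however, the two large effects lie on chromosomes that carry no candidates. Chromosomes assort independently in an F2, so these regions are not linked substitutes for anything on her list. She can proceed without calibrating for leakage.

1. Tabulate mean counts by class and effect-size component for each chain. Similar tables, together with the recurrence of both regions, document that the result is stable.

2. Sum inclusion probabilities over neighbouring SNPs, because linked markers share support and each may look unconvincing alone. Windows of 50 kb suit some dense datasets, but an F2 has long linkage blocks, so her intervals should be wider.

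3. Report the linkage disequilibrium between each region and the candidates, which should be negligible in this design. Give the chromosome positions too, so readers can see why the signals are separate.

4. If she wants an enrichment figure, divide the candidate non-zero count by 600 and the other non-zero count by 40,000, then take the ratio. It is probably conservative, since small effects on chromosomes 1, 4 and 6 can still pass to neighbouring markers. That has no bearing on the two new loci.

5. If she also wants to use the list for prediction, compare accuracy in held-out plants with that of a model without classes. An enriched list does not necessarily predict better.

6. Report both regions as loci that the list missed, and begin fine mapping with plants that are recombinant within them. The present evidence identifies regions, so naming a causal gene or SNP should wait for that work.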